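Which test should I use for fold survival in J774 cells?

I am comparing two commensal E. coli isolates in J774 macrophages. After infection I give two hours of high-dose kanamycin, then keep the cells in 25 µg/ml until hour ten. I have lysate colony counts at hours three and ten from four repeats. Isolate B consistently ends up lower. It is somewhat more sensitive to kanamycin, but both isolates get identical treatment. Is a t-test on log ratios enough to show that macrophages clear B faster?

No test on those counts can separate macrophage killing from kanamycin killing. Macrophages drink in medium, and over seven hours even a dose that barely harms free bacteria can depress intracellular numbers. Identical treatment hits the sensitive isolate harder and could explain your whole gap. There is no established correction factor, so repeat with the drug removed:

1. Find the lowest dose that kills both isolates completely in your medium within two hours.
2. Infect for an hour at about one bacterium per cell, wash three times, and apply that dose for two hours.
3. Wash three more times with warm drug-free medium, then lyse and plate baseline wells.
4. Keep the rest without any antibiotic, including penicillin and streptomycin.
5. Plate supernatants after washing, midway, and just before the final wash and lysis at hour ten.

Survival is the final count divided by the baseline count. E. coli grows quickly, so check that supernatant counts per well stay small beside lysate counts. Otherwise, improve the kill and washes, change the medium periodically, or finish earlier. Then test those log ratios.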